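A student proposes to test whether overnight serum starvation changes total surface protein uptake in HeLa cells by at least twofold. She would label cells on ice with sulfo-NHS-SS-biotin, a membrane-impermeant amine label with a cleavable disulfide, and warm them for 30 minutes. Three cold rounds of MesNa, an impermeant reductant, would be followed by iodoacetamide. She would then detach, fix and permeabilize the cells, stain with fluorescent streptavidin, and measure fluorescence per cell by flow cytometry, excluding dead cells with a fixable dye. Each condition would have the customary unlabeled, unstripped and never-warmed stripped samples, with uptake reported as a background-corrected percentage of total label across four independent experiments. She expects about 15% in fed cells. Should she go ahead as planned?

Her result is internal label divided by total label, so I want to know whether both reach the cytometer intact. Incomplete stripping is covered by the never-warmed samples, and leaky cells by the viability dye. Starved cells may be smaller or carry less surface protein, but each condition has its own total. Recycling during 30 minutes makes this net accumulation, which is still a reasonable meaning of uptake.

All of that assumes the unstripped sample really retains the total. Following it through the protocol, I see that she detaches the cells after labeling and does not say how. For HeLa, the usual choice is trypsin. Internalized biotin would be protected from it, whereas the unstripped sample carries its label on exactly the exposed protein domains that trypsin can remove. The denominator would shrink while the numerator survived. Losing half the total would turn a true 15% into 30%.

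Would her controls show it? The unlabeled and stripped backgrounds would look clean, and the unstripped cells would still be bright. Four experiments would simply reproduce the bias.

Perhaps it cancels, since she wants a ratio between conditions. It would if both lost the same fraction. But overnight starvation can alter adhesion and surface composition, and fed cells may carry adsorbed serum proteins. If she digests each dish until it lifts, exposure could differ as well. Retaining 70% in one condition and 50% in the other gives a 1.4-fold distortion, enough to push a real 1.5-fold change past her threshold or hide a twofold one. I doubt trypsin would create a whole twofold effect alone, but I cannot count on equal losses.

The remedy costs almost nothing. HeLa cells can generally be lifted with cold EDTA and gentle pipetting or scraping, which also keeps trafficking stopped, and her dye already excludes those damaged along the way.

I am fairly sure the design is otherwise sound for a change this large. She should go ahead, with every sample detached cold in EDTA and without any protease.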